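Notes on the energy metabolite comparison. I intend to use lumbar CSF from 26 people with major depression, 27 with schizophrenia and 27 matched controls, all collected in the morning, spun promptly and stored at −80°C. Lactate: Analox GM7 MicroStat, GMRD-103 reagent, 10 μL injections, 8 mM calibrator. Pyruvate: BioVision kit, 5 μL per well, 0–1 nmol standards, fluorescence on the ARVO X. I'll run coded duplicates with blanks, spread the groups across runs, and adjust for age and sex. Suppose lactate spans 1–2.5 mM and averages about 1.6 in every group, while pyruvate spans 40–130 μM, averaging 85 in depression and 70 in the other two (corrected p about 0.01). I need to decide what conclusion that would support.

Between the needle and the freezer, pyruvate could be consumed by cells or reduced to lactate, and a loss of 15 μM would be invisible in a 1.6 mM lactate pool. However, prompt spinning removes the few cells present, cell-free CSF has little NADH to drive that reaction, and −80°C slows chemical loss. To create your result, both other groups would have to lose about 18% more than the depression group. That is unlikely unless their storage or thawing histories differ markedly.

Next, the amounts must fit the assays. Five microlitres at 40–130 μM delivers 0.20–0.65 nmol of pyruvate, with the group means at 0.35 and about 0.43 nmol, all comfortably within your standards. The lactate injections contain 10–25 nmol, against 80 nmol for the same volume of calibrator, and those concentrations are routine for this analyser. Neither saturation nor a detection floor should distort the comparison.

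Finally, the kit turns pyruvate into peroxide and then fluorescence, and CSF reductants such as ascorbate can divert some of that signal. Your sample is diluted substantially in the well, and the readings match ordinary CSF concentrations, which argues against heavy suppression. A shared proportional loss would also preserve the group difference. Spike recovery in a few samples per group would check for unequal suppression, but I would not expect it to explain the result.

You could conclude that CSF pyruvate is about 15 μM, or 21%, higher in your depression group than in the other two, with no detectable difference in lactate. The implied lactate-to-pyruvate ratio is roughly 19 versus 23, although that is not independent evidence. This supports an association between depression and altered pyruvate handling, without identifying a mitochondrial defect or separating the illness from its treatment.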